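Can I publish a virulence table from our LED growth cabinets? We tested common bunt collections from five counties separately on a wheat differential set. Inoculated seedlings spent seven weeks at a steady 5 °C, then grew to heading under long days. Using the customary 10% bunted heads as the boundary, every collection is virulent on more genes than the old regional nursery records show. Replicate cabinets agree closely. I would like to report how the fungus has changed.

You cannot yet say that it has changed, because you also changed the environment. A cabinet run shares the troublesome features of a greenhouse test: prolonged uniform cold, then indoor growth. Identical spores can appear to overcome considerably more genes that way than outdoors. Agreement between cabinets only shows that the conditions are repeatable.

Mark the extra virulences as unconfirmed, and put each collection on the full set outside, with resistant and susceptible checks. Use 0.75 g of spores per 100 g of seed, autumn soil at 5–10 °C, and at least two randomized blocks of about 140 plants per plot. Run it for two seasons.

Divide heads showing any bunt by total heads and multiply by 100. Report virulence where the field value repeatedly tops 10%, and question negatives if the susceptible check falls below half. Settle close cases outdoors too.

Don't just raise the cabinet threshold, since genes shift unequally. The effect is not well mapped across facilities, so compare each cabinet verdict with its field counterpart before relying on yours.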